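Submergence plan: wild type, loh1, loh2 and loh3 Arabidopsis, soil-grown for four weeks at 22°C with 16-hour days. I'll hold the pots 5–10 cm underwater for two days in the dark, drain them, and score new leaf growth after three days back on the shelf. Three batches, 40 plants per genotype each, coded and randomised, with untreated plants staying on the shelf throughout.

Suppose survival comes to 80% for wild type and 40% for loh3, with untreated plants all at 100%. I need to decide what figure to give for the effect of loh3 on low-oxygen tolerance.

Your shelf controls get light while the submerged plants do not, so it is worth asking whether darkness alone could produce the gap. To do so, two dark days in air would have to kill or arrest a large fraction of loh3 plants, around half if it explained the whole effect. Four-week-old Arabidopsis exhausts its starch within the first day but ordinarily resumes growth readily after 48 hours, with lethal starvation taking considerably longer. Altered ceramide metabolism could shift senescence somewhat, but such extreme sensitivity is unlikely in a mutant that grows normally. Darkness mainly serves here to stop photosynthesis from supplying oxygen underwater. A tray kept dark in air would be a cheap confirmation, and I would expect nearly all of it to survive.

The other consideration is that new growth at three days could miss slow recoverers. To erase the difference, two-thirds of the loh3 plants scored dead would have to revive, with no further wild-type recovery. That is unlikely if their shoot centres have collapsed, and keeping the pots another week would settle any doubtful cases.

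I would report that loh3 halves survival, from 80% to 40%, a drop of 40 percentage points or a relative survival of 0.5. With 120 plants per genotype, the 95% interval is roughly 29 to 51 points, wider if batches differ. Describe it as survival after two days of dark submergence and three days of recovery, a standard measure of low-oxygen tolerance that includes reoxygenation. The untreated plants require no correction.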